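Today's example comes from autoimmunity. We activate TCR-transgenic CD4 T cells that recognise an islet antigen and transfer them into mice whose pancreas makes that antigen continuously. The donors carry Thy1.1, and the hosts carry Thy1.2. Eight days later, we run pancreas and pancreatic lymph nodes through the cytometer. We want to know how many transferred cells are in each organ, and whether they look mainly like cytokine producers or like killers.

Draw your Thy1.1 gate directly on live singlets, and leave CD4 until you have counted everything inside it. An uninjected host shows you where background ends.

Why that order? Thy1.1 records where a cell came from, whereas CD4 expression can vary. In tumours, where antigen also persists, many descendants of activated CD4 donors can lack CD4 a week after transfer. They are richer in granzymes, kill better, and less often make IFN-γ and TNF-α together. Demand CD4, and you see too few cells, too little cytotoxicity and too high a polyfunctional percentage. Your replicates will still agree, since each omits the same population.

Now, that knowledge rests on narrow evidence from mouse melanoma, and we cannot assume the pancreas behaves alike. So divide the Thy1.1 cells by CD4 in each organ, using unstimulated samples because restimulation can lower CD4. Verify that the negatives are TCRβ-positive and free of CD8 and other lineage markers. Then present numbers and function three ways: for all donors, for those with CD4, and for those without.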